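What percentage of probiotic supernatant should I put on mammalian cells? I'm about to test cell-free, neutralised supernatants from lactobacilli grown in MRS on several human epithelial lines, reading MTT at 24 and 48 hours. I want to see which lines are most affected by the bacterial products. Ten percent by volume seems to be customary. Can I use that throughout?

No single percentage suits every line, because MRS is itself toxic and lines tolerate it very differently. Expect about 3% plain broth to halve the MTT signal of BEAS-2B in 24 hours. H69 cholangiocytes, conceivably helped by sturdier antioxidant and enzyme systems, take ten times that. With buffered L. reuteri supernatant, most of the apparent toxicity comes from the broth. At a flat 10%, your most responsive line could simply be the one that copes worst with MRS.

Let plain broth set your doses. Match uninoculated MRS to the pH of your samples and make serial twofold dilutions, starting at 40% and continuing past 0.1%. Put them on every line in the medium you will really use, with untreated wells and blanks containing no cells. Read at both times, since a dose that is acceptable after one day can be harmful after two. After blank subtraction, note the highest concentration that leaves around 90% of the untreated signal. That is the cap for that line and time.

Where 10% is within the cap, use it with a matched broth control. Elsewhere, my first bet would be to go much lower, running supernatant and broth together in halving steps from 4% to 0.0625%. Whether your products are still active there is something the plate will have to tell you. Divide by the broth signal only at or below the cap, as a control does nothing to protect the cells.

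If you are after vesicles or other large material, you can raise exposure by diluting the 10 kDa retentate in RPMI-1640 in place of MRS. Over 48 hours, toxicity still sets in near 5% for BEAS-2B and 10% for H69. Small molecules are lost too, and with them the antibacterial activity of that L. reuteri supernatant.

For your panel, titrate first and compare lines only at doses within all their caps.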